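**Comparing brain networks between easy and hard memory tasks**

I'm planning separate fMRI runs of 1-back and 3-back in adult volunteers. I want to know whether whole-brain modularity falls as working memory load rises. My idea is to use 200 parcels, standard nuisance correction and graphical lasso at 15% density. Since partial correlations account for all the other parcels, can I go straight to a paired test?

**Best answer**

First check whether modularity follows head movement. In resting scans of young adults with 90 regions, partial correlation does not prevent this. Graphical lasso metrics correlate with motion at about 5–25% density, even after correction with 24 motion terms. Adding the global signal as a node doesn't help there, but regressing it out before fitting does.

Whether that carries over to tasks and your atlas is an open question. It matters because people may move differently under heavier load.

Fit every run twice at 15% density, once as planned and once after regressing each parcel's series on the mean across parcels. Within each load, correlate modularity with mean framewise displacement across participants. Also compare movement between loads.

If the original correlations sit tightly around zero, you don't need regression for this purpose. Otherwise, use it where it shrinks them. Motion covariates are worth trying for the remainder, though their value with graphical lasso isn't established.

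Regression could also remove real neural signal, so run your paired test on both versions and report them together.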